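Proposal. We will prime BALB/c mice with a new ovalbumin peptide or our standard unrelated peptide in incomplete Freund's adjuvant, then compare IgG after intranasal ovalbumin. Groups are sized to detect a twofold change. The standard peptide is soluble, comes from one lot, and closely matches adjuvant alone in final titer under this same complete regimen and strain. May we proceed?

Review. Inadequate power is the customary complaint, but your group sizes address it.

Using one treatment as the yardstick for another can create a false benefit if the yardstick itself depresses the outcome. Unrelated peptides can do so by about threefold, despite lacking homology or early immunogenicity, so I would ordinarily request an adjuvant-only arm.

That error requires a control that finishes below adjuvant alone. Yours finishes level with it, after the full course of the same protein in the same strain, which is the comparison that matters. Proceed with the two groups, analyze log10 titers, and report the fold change with its confidence interval.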